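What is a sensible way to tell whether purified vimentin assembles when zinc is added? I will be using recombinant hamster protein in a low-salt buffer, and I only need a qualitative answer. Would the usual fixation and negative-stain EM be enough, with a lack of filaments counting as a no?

That would give you a false negative. Zinc-treated vimentin shows little on grids, although it associates reversibly and forms long, thick fibres on slides. Combine 5 µL of 10 µM protein and 5 µL of 5 mM ZnCl2 on glass, add a coverslip, and leave for 15 minutes at room temperature. Look for fibres by differential interference contrast, without washing. Back this up by incubating protein with 500 µM ZnCl2 for an hour, spinning (100,000 g, 30 minutes, 4 °C) and comparing pellet with supernatant.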